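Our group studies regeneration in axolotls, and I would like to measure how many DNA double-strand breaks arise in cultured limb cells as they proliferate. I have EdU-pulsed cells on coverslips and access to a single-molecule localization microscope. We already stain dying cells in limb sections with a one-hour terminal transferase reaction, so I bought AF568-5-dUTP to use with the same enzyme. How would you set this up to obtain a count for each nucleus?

Plan on an overnight reaction in which the fluorescent nucleotide outnumbers the natural ones. Your section stain succeeds because dying cells have so many ends that labelling a fraction is enough. For counting, it can miss breaks, probably because natural dNTPs are added faster and produce tails with no fluorophore.

Pre-extract, fix and wash the cells. Cover each coverslip with 100 µL of transferase buffer containing 50 µM AF568-5-dUTP, 10 µM total dNTPs and about 4 µL of kit enzyme. Leave it for 12 hours at 37 °C in a light-tight, well-humidified chamber. Wash three times in PBS, block for 30 minutes, and only then do the EdU click reaction.

This recipe has only qualitative support, so tune it for axolotl cells. Damage several coverslips identically, vary the dNTPs and duration, and pick conditions where background-subtracted counts flatten while a no-enzyme sample stays low.

Replication sites give some signal even without treatment, because other free 3′ ends can be labelled. Confirm that inducing breaks increases overlap with Ku or MRE11, and report detected sites, since absolute efficiency is unknown.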